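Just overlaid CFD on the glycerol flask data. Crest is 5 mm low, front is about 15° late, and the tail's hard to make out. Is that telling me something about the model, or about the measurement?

It could be both, but I'd suspect the match between the simulated and actual conditions before the model itself. The faint tail is probably a measurement limit, while the crest and front deserve a closer look, though even a sound model can run a few millimetres low and about that late in viscous liquid. I'm assuming it's the CFD that is low and late.

1. Viscosity is my first suspect. Too high a value makes the liquid lag further behind the orbit and can lower the crest, which would explain both errors. Concentrated glycerol loses roughly 6 to 8% of its viscosity per degree near room temperature, and it thins as it absorbs water. Measure the viscosity at the liquid's actual running temperature, and check whether the concentration was by mass or volume.

2. The references may differ. Check the rotation direction, the definition of zero angle, and whether height starts at the inner or outer base. At 250 rpm, for example, 15° is only 10 ms of trigger delay.

3. The two methods may be finding different edges. Glycerol leaves a thick film that blends into the bulk, blurring the tail and potentially raising the apparent crest. Extract the CFD contour at several distances from the wall, say 0.2, 0.5 and 1 mm, and vary the image threshold too. If the gap falls within that spread, it isn't good evidence against the model.

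4. The wall film may be poorly simulated. If the rest checks out, refine the wall layers, try a lower contact angle, and run laminar if the Reynolds number is low. Allow enough revolutions for the wall to become coated.

The quickest test is to overlay a water run from the same rig. The same offsets there point to alignment or geometry, while good agreement points to viscosity or the film. If the simulated tail has a shoulder where the rounded base meets the cone, make that join tangent, since a slight kink can also lower the crest. Without water data, slide the curves by 15° and 5 mm. If the whole outline then matches, suspect the references.

Either way, leave the tail out of any fitting, and judge agreement on the front and crest.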